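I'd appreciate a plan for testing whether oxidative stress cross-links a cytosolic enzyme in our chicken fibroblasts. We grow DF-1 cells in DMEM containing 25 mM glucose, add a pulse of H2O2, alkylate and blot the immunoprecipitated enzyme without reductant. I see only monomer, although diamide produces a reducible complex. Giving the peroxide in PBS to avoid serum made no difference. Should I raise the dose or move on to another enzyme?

Change the growth medium first. Cells raised on plentiful glucose may remove disulfides as quickly as peroxide creates them, and that capacity can persist through a short stay in PBS.

Grow fibroblasts at 5.6 mM glucose, piloting overnight against several days, then deliver your existing dose in that medium. Process 25 mM cultures alongside, with an untreated dish for each. A reducible, peroxide-dependent band appearing only at 5.6 mM would show that your medium concealed the response. This advice extrapolates from limited human p53 evidence, so your enzyme may behave differently.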